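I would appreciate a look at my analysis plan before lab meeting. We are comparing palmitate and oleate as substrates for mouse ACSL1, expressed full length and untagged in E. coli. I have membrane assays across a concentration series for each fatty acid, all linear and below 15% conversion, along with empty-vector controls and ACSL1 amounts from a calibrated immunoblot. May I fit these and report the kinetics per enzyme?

Yes, go ahead. I would hesitate if the enzyme carried a C-terminal tag, which in ACSL6 can lower activity about tenfold compared with an N-terminal one. Experience with that varies among labs, so such constructs need checking against untagged protein. Yours is already untagged, with its native ending, and needs no extra comparison. Subtract the matching empty-vector rate, divide by total ACSL1 in the monomer and dimer bands, and fit the Michaelis–Menten equation for each fatty acid. Report Vmax, Km and their ratio with your assay conditions.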